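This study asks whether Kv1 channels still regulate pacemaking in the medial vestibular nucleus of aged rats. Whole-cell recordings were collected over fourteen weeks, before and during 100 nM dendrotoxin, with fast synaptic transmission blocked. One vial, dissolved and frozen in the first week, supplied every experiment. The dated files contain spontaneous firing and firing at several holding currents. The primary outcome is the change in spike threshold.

A pooled paired test could understate the channels' role, because frozen dendrotoxin may lose activity within weeks. Analysis will therefore begin with the reagent.

We will flag recordings made more than four weeks after dissolution, before examining outcomes, and plot threshold change against aliquot age. A shrinking effect will suggest decay. The cutoff is a precaution without a measured decay curve, so we will also perfuse leftover stock through the original rig onto Purkinje cells, omitting synaptic blockers. Increased spontaneous inhibitory currents will justify retaining flagged recordings. Otherwise, we will repeat them using newly dissolved toxin, verified the same way.

For each cell, we will select the toxin segment whose holding current restores the control interspike voltage. Without this matching, sodium channel inactivation could conceal a shift as small as 1.5 to 4 mV. Threshold will be read at 10 V/s from averages of at least 50 peak-aligned spikes.

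A null result will be called inconclusive unless the toxin proved active and the confidence interval excludes a 1.5 mV fall.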